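The inferior colliculus, a relay in the hearing pathway, fills only about thirty volume elements of a functional brain scan. Trace it by hand, and people with tinnitus can seem to respond unusually strongly to sound. Use a standard outline on the same scans, and the difference can fade. The reason is unknown.

Protein modellers face a related difficulty when ranking their descriptions of atomic forces. Repeated simulations of one protein may agree closely on a winner, while another protein or another score favours its rival. In both fields, error bars calculated within one setup leave out the consequences of having chosen it.

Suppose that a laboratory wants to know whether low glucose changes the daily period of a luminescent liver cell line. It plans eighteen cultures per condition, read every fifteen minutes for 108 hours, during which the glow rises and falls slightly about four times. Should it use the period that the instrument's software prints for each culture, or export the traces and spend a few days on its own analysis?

The printed number embodies one way of measuring, just as a single outline or score does. The cultures, like repeated simulations, can agree beautifully while inheriting the same distortion. When cycles are few and slight, one timing method can find significant shortening where another finds significant lengthening, probably because the wave's shape changes from day to day. The laboratory could publish a faster clock when other software would have given it a slower one.

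Exporting is better, provided that the time goes into comparing methods, since none is known to be best. The modeller needs additional proteins, but here the existing traces will serve. After removing the slow trend, take hours 24 to 96 and estimate period five ways: by fitting a fading cosine wave, and by timing peaks, troughs, upward crossings of the mean and downward crossings. Test each separately, correcting for multiple comparisons, because an average would bury contradictions. Publish all five differences. Claim a direction when they point the same way, and report the effect as unresolved when significant ones point opposite ways.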